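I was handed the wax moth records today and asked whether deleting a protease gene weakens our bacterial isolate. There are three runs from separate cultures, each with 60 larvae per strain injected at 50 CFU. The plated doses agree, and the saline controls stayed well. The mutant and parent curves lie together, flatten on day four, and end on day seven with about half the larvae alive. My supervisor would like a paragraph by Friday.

Before trusting an overlap, I want to know whether a weaker strain could have looked different. I would doubt that if the parent had killed every larva, since an overwhelming challenge can mask a mild defect. I would then need to dilute until a few lived.

But our parent leaves about half alive, and the long plateau tells me those larvae are not simply about to die. Empty injections from random sampling cannot explain them at a mean of 50 cells. There was plenty of room for survival to rise, so I see no reason to request a lower dose.

I will analyze what we have. I will draw Kaplan–Meier curves, censor survivors on day seven, and run a log-rank test stratified by run. I will give death times and final survival with confidence intervals.

If that agrees with the plots, Friday's paragraph will say that the deletion produced no detectable attenuation after injection of 50 CFU, with the intervals showing what size of effect we could have missed.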